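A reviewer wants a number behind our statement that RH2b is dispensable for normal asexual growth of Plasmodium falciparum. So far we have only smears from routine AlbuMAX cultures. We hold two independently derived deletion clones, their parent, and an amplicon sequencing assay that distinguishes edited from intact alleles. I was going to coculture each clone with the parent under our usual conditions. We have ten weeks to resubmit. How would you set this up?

Above all, add a human serum arm alongside the AlbuMAX one, and give each line two cycles alone in each medium before mixing. A ligand deletion can look nearly neutral under your usual conditions while losing rapidly in serum. The adaptation period helps you separate that lasting cost from a brief reaction to unfamiliar medium.

In week one, secure two pools of non-immune, blood-group-compatible serum, saving the second for a repeat. Split your RPMI 1640 base, containing HEPES, glutamine and hypoxanthine, into 10% serum and 0.5% AlbuMAX II versions. A third made from equal volumes is worthwhile, because a cost falling between the other two supports a role for the supplement. Begin adaptation. Within a run, allow no changes of lot and no differences in blood or handling between arms.

In weeks two to four, compete both clones against the parent in every medium. Set up replicate wells with synchronized rings at 1:1, each holding 5 mL at 5% hematocrit and 1% parasitemia. Give fresh medium daily and split back to 1% regularly. Freeze a starting sample and another at each of the next seven or eight cycles. An endpoint alone may contain too little knockout to measure.

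In week five, sequence these alongside known DNA mixtures, and exclude samples outside the range those standards validate. With p as the deletion's share, fit a line to ln[p/(1−p)] versus 48-hour cycles in each well, and take s = −slope. Give the reviewer s and its uncertainty for every medium, plus the cycle-by-medium interaction test.

Use the remaining weeks to repeat with the second serum pool and a new erythrocyte donor.

RH2b may prove indifferent to the supplement, since support for this effect is slim and ligands differ. In that case, AlbuMAX will do for future experiments. Either way, rewrite your sentence to name the media tested, because these cultures cannot show that the gene is dispensable in people.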